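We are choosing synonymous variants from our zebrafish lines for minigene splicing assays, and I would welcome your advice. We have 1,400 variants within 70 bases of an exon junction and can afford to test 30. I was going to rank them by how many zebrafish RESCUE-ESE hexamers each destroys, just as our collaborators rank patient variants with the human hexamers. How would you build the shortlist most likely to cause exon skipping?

Ranking by loss of the species' own hexamers is customary, but here it may spend your assays on the wrong variants. Most zebrafish hexamers are rich in C and poor in A, unlike many verified enhancers. They also favour amino acids depleted near fish junctions, although those junctions resemble mammalian ones.

Vet the list before ranking. Compare the composition of its fish-only and human-shared motifs with coding sequence. Using internal exons genome-wide, fit each amino acid's frequency against distance over codons 2 to 34 from either end, splitting the sixfold amino acids into their two codon blocks. Calculate a z-score for each group's codons in the hexamers, across all frames, against random sets at genomic codon frequencies. Scores and slopes should have a negative rank correlation.

If the sign is positive while fish and human slopes agree, run the same test on the shared motifs and the human list. Prioritise variants that destroy matches in both, provided both pass. These replacements lack validation in fish, and the C-rich motifs might serve weak splice sites, so give those a few separately reported assays.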